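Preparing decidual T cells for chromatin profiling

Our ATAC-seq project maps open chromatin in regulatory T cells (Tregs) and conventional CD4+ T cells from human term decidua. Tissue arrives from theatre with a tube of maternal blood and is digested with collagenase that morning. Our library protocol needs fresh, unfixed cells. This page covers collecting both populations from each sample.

1. Plot CD25 against CD26 within live CD4+ T cells. CD26 is low on Tregs and present on most conventional cells.
2. Collect decidual Tregs as CD25-high CD26-low, ignoring CD127. Some express CD127, so the familiar blood gate would omit their chromatin.
3. Collect conventional cells as CD25-low/intermediate, leaving a gap below the Tregs to limit carryover.
4. Make no decidual exclusions on PD-1, TIGIT or CD127. PD-1-high FOXP3-negative cells are probably conventional effectors, judging by their gene expression. Removing them could make regions opened by activation seem unique to Tregs.
5. In blood, collect CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells, because CD127 separates them well there.
6. Before fixing the boundaries, surface-stain identically digested spare cells from several donors, then fix them and stain FOXP3 and Helios. Evidence is thin and labs report mixed results, so compare the CD26 and CD127 gates yourself. Divide gated double-positive cells by all gated cells for purity, and by all double-positive CD4+ cells for recovery. Purity alone conceals losses.
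7. Restain a sample of each sorted fraction, because surface gates only enrich.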